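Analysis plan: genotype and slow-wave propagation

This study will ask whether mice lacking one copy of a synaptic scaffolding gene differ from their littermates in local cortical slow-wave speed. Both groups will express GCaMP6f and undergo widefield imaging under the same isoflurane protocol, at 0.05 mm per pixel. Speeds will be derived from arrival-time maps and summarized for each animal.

We will compare genotypes across stepwise downsampled grids, from 0.05 to 0.55 mm, before interpreting any speed difference. Waves will be redetected on each grid with proportionally adjusted clustering parameters, and speed and planarity will be plotted by spacing.

A single shared grid is insufficient because, in this preparation, coarsening can invert the speed ranking of conditions and make waves appear more planar. Neither high coarse-grid planarity nor the finest resolution will be taken as proof of accuracy.

Any genotype difference will be reported with the spacings supporting it, and an inversion will be reported as scale dependence.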